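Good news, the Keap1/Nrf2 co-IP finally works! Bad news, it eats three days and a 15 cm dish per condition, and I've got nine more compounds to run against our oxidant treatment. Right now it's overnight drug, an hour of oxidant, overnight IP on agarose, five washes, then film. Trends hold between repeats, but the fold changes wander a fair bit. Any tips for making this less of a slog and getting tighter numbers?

Drop the film first, since its narrow linear range probably explains much of the wandering.

1. Use a digital imager and quantify prey per recovered bait, relative to an oxidant-only control on every gel. Check inputs, because Nrf2 stabilization alone can shift that ratio.
2. Split one lysate to compare your current method with a third as much input, magnetic beads, two hours of binding and three washes. If signal holds and IgG stays clean, switch to 10 cm dishes and save a day. Otherwise, restore overnight binding.
3. Screen the nine compounds in batches of three, each with vehicle and oxidant-only controls, then take the best through three independent repeats. Add a compound-only dish to those repeats to tell whether a hit changes resting binding or blocks the oxidant's effect.

A light-chain-specific secondary also helps, as Keap1 runs close to the heavy chain.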